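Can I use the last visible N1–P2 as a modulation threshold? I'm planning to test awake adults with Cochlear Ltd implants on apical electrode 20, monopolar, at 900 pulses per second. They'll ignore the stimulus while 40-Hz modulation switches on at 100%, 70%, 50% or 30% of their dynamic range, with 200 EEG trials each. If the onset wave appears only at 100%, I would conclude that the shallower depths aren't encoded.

Best answer: That rule would understate encoding. With your population and settings, the onset wave, or change response, is usually missing at 25–75% depth. Yet at 50–75%, roughly four users in five have a steady-state response, meaning neural activity that follows the modulation.

Extract both from the same trials. Drop the 5% with the largest peak-to-peak amplitudes, then run Hotelling's T² at 0.05 on the complex 40-Hz Fourier coefficients during modulation. Run it separately on the post-onset waveform, low-pass filtered at 14 Hz.

The implant also produces a 40-Hz signal. Use the opposite mastoid against Cz and, if you can sample at 262.144 kHz, interpolate linearly from 100 µs before each pulse onset to 900 µs after. Cleaning fails in some people, so give everyone 300 full-depth, 1.024-second epochs at each of 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, is latency in seconds. Neural activity gives 30–50 ms, and artifact gives about zero.

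Count a verified steady-state response as evidence of encoding. Where neither response survives, call the EEG inconclusive and run a listening test.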